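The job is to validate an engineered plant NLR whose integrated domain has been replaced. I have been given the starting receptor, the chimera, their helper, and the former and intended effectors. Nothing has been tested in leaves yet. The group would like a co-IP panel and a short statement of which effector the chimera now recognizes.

Those requests need different evidence. Recognition means activation, whereas a band means association with some part of the bait. Since most of the receptor is unchanged, the former effector might still precipitate after recognition has gone. I do not know how common that is beyond a couple of rice receptors, so I should test mine.

I will start by cloning a version with the domain cut out and its neighbors fused. Once effector inputs are balanced, my first panel will cross starting, chimeric and deleted receptors with both effectors, plus a stable, proven nonbinder. Calorimetry will tell me what the purified replacement domain binds.

My statement will come from cell death assays with the helper, controlled by omitting the effector or the helper. For the intended effector, I want a gained band, direct binding and death to agree. For the former effector, a band that outlasts the deletion, with no domain binding or response, points to an unproductive association elsewhere. I will not count that against the switch.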